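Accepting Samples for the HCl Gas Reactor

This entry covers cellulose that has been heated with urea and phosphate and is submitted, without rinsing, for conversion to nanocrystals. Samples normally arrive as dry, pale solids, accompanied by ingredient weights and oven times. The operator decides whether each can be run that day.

Without rinsing, any leftover urea and its breakdown products enter the reactor. Incompletely cured samples blacken irreversibly within moments at room temperature.

1. Require a mass curve, because dry, white samples can still be undercured.
2. Continue ventilated curing at 105 °C, typically for two to three days, because decomposition long outlasts drying.
3. Accept the batch once its mass flattens near initial dry solids minus urea, which indicates that decomposition has essentially finished.
4. Gas a small portion first, since no safe residue limit is known. If it blackens, cure the remainder further.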